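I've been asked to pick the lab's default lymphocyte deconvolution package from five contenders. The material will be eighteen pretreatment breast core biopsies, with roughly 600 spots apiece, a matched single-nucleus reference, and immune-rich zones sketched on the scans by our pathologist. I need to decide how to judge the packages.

The sketches assert presence, but nobody will have certified absence. If I fill in "no" wherever an observer said nothing, I turn the observer's misses into penalties for any method that does better.

So a package that finds an unsketched cluster of lymphocytes would slip down my list, and we could adopt a less sensitive one. I can't even count on the dense infiltrates all being there, since outlines can omit them whole.

I'll audit first. From all five packages I'll pool unmarked spots above each slide's upper quartile plus 1.5 interquartile ranges, then add an equal number of random other spots and some sketched positives. A second pathologist will grade shuffled crops from 1 to 3, blind to everything else, and I'll fix 3 as positive now. Candidates grading above random and like the positives will indicate omissions. I'll pick a package only if it leads under original labels, reviewed corrections, and exclusion of disputed spots.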